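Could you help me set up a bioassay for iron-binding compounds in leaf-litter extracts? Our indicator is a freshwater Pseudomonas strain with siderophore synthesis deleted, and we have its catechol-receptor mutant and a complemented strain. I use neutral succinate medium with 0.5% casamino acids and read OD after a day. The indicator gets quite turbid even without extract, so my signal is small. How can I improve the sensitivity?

Most people would first run the medium through Chelex. That lowers the metal content, but it may leave organic carriers ready to bind any iron that remains or arrives with your extracts. Casamino acids can contain catechol-like carriers, so your extract-free control may already hold the kind of compound you want to detect. This is known from staphylococci and is only a possibility in Pseudomonas.

I would proceed as follows.

1. Grow washed indicator and mutant without extract, with and without casamino acids, each with and without 20 µM FeCl₃.
2. Suspect the supplement if it favors the indicator and iron evens them out. Confirm with your complemented strain.
3. Use plain succinate medium if it gives enough growth with iron. Otherwise, add just enough purified amino acids and check again.
4. Require poor unaided growth and good iron-supported growth from both strains, with a known catechol rescuing only the indicator.
5. Score extracts as treated minus untreated OD, using cell-free blanks to correct for their color. Credit the receptor when the gain falls in the mutant and recovers with complementation.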